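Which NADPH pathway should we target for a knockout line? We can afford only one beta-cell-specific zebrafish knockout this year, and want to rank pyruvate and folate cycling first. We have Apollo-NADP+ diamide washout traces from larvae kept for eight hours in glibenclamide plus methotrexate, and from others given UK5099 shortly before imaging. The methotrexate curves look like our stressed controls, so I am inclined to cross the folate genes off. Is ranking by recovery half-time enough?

Don't cross them off yet, because your design can hide a folate contribution twice over. All-day methotrexate removes the signal, perhaps by stopping NAD kinase from expanding the NADP+ pool. Half-time also misses it, since folate inhibition changes how completely the cells recover.

Repeat with glibenclamide for eight hours and 50 µM methotrexate during just the eighth. Calculate end-of-washout anisotropy minus pre-pulse anisotropy, without pinning fits to baseline. A deficit against stressed vehicle controls keeps folate on your shortlist. This is only drug evidence, which your knockout could then test.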